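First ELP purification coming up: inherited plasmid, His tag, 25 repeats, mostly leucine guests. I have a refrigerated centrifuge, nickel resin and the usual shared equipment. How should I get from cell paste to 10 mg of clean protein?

I'd use the nickel resin and keep everything cold. Short, leucine-rich ELPs can stay aggregated after warming, even back on ice, so temperature cycling risks losing them in the cold spin. The tag gives you a more predictable first run. Start with paste from about 2 L, as yields vary.

1. Resuspend at 5 to 10 mL per gram in 50 mM phosphate, 150 mM NaCl, 10 mM imidazole, pH 8, with EDTA-free protease inhibitor. Modest salt helps keep the ELP soluble.
2. Sonicate on ice in short bursts, chill for 30 minutes, and spin at 15,000 to 20,000 g for 30 minutes at 4 °C.
3. Check supernatant and pellet by anti-His blot. If it's mostly in the pellet, extract with 8 M urea and keep urea in the column buffers.
4. Bind to 2 to 3 mL of resin for an hour at 4 °C.
5. Wash with 20 column volumes containing 20 to 30 mM imidazole, then elute with 250 to 300 mM.
6. Dialyse against cold water using a 3.5 kDa membrane, freeze-dry and weigh.

Keep every fraction. ELPs often stain poorly with Coomassie and run high, so try copper staining before assuming failure, and confirm the mass by mass spectrometry.

If contaminants remain, add NaCl to 1 to 2 M, warm a small portion just until cloudy, spin warm and chill the pellet immediately. Resuspend in ice-cold buffer below roughly 0.4 mg/mL (over 25 mL for 10 mg), and bath sonicate on ice for 30 minutes before the cold spin. Not every construct needs or responds to this, so blot the supernatant and pellet, and scale up only if it comes back well.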